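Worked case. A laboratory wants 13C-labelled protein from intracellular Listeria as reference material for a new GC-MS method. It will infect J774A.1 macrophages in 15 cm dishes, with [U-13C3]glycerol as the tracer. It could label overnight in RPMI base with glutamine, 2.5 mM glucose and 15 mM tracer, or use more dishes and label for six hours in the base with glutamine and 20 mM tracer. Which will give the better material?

Solution. Begin by following the isotope from the medium to the product. It has to pass through a cell that is not the intended consumer, and one recipe gives that cell a second carbon source. Cells regulate what they admit, and a favoured nutrient can shut out a lesser one. Where it does, extra time yields more biomass with no more label.

The intervening cell here is the macrophage, and its second source is the glucose in the overnight recipe. That culture would look healthy but supply an effectively unlabelled reference, and the new method might be blamed for detecting nothing.

How little glucose it takes cannot be deduced and must be learned: in J774A.1 infections, 2.5 mM can eliminate glycerol labelling in host and bacteria alike, probably by hindering uptake. The second option is therefore the one to take. Expand the macrophages with glucose, wash them at infection, and supply glucose-free RPMI containing 20 mM tracer and 2 mM glutamine. Since the cells tolerate this diet only briefly, harvest at about six hours and make up the yield with additional dishes.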